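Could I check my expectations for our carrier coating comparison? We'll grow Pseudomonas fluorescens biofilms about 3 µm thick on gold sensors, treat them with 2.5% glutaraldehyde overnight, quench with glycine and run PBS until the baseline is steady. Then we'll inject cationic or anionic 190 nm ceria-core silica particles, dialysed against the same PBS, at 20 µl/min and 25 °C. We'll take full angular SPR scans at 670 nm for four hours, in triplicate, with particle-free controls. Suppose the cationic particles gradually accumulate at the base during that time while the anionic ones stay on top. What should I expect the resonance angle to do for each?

Your expectation depends mainly on how far the plasmon field reaches. At 670 nm on gold in buffer, it decays over roughly 200 nm, so the main resonance reports on the bottom few hundred nanometres of a 3 µm film. Silica and ceria both have higher refractive indices than PBS, and particles replacing water in that region will raise the local index. Particles on top are far outside it.

The sign could reverse if the film itself changed during the four hours. Living Pseudomonas exposed to cationic particles might leak, detach or remodel its matrix, removing more material from the gold than the particles add. Overnight glutaraldehyde rules out the active responses and crosslinks the cells in place, however. The polysaccharide is less thoroughly fixed and could contract slightly, but substantial lifting is unlikely at this gentle flow. Glycine quenching and washing to a steady baseline also deal with residual aldehyde and leaching.

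A solvent mismatch could move the angle for either coating, since small solutes would diffuse right through the film. Dialysis against the running PBS removes that source, and your particle-free controls will reveal any slow drift at 25 °C. Bare patches could likewise let anionic particles approach the gold, but your supposition that they stay on top excludes this.

Finally, a film this thick may support waveguide features near the critical angle. Those sample much farther out, so particles on the upper surface could alter that part of the scan. Because you are recording full curves, you can distinguish this from movement of the plasmon minimum. Scattering by particles at the base may broaden the minimum, but ceria barely absorbs at 670 nm, so it should remain easy to follow.

Expect a gradual increase in resonance angle with the cationic particles, levelling off only if the accessible space fills, and little or no change relative to controls with the anionic ones. I am confident of that pattern, though its size depends on basal loading.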